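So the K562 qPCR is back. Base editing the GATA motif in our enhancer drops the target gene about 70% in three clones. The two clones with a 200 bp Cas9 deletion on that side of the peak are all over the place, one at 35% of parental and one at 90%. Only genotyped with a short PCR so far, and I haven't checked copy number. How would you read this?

I'd provisionally believe the base editing, since three concordant clones suggest that the GATA motif matters. The deletion clones aren't interpretable until you know their alleles. The likely explanations, in order, are these:

- The 90% clone may retain intact enhancer copies. K562 is roughly triploid, and short PCR favors the deleted product. An inverted fragment could also remain active.
- The 35% clone may carry a larger deletion or have lost a copy of the gene. Alleles missing a primer site are invisible to your PCR.
- The deletion may spare the GATA motif in one or both clones, so check the actual breakpoints.
- Ordinary clonal variation may contribute, which several mock-edited clones would reveal better than the parental pool.

Start with ddPCR or genomic qPCR inside the deletion, in its flanks and in the target gene, compared with parental cells using two reference loci. Then sequence a 3 to 5 kb amplicon with long reads. If the 35% clone has cleanly lost the motif on every copy and the 90% clone retains it, everything fits.

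If it stays ambiguous, measure expression and deletion frequency in a freshly edited pool about a week after delivering Cas9 RNPs, or use CRISPRi. Also check the base-edited clones for bystander edits. A nearby edit that spares the motif makes a good specificity control.

If clean deletion of every copy really leaves expression near normal, the base editing could still be right. The deletion might also remove a neighboring repressor site, for example, which you could test by editing nearby motifs alone and with the GATA edit.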